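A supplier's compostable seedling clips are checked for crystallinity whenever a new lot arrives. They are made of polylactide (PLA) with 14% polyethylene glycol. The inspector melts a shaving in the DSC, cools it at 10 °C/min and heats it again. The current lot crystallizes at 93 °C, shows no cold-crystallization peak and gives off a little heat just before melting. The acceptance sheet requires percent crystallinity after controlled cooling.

Treat the cooling crystals as α, and only reheating gains as α′. Check this assumption by diffraction, as direct evidence is narrow.

Each form contributes its fraction times its melting enthalpy, so per gram of PLA, H = XαΔhα + Xα′Δhα′. The glycol permits α growth even at 93 °C, while the late exotherm can reflect α′ acquired during heating. For cooling, the second term thus vanishes, leaving Xα = H/(45.7 + 0.74T − 0.0011T²), with H integrated from the melt to T in °C. Enter the maximum. Choosing α′ would overstate it by nearly a third.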